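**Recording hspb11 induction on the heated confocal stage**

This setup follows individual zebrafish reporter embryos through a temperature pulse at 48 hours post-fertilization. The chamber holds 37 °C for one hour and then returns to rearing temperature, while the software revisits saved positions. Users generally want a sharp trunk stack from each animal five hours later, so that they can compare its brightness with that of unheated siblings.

1. Load embryos into anesthetic-free microwells that let their tails beat. Conventional mounting in tricaine can abolish induction, since the heat appears to work through vigorous muscle activity.
2. Accept blurred frames during the pulse, because sedating for even that hour sacrifices the signal.
3. Anesthetize and orient embryos only for the final stacks, when fluorescence has accumulated. Express their mean intensity relative to identically handled unheated siblings.
4. On first use, add heated and unheated wells containing tricaine, expecting no difference between them. The supporting evidence is narrow, so verify it on your rig.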